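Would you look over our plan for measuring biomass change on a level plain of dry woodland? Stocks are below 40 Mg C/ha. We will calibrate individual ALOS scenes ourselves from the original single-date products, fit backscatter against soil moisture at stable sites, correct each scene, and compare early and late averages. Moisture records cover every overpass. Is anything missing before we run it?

Slope distortion is what most reviewers raise with radar, but your ground is level.

Correcting multi-date imagery for wetness does resemble a plan that can fail. In the annual mosaics, stripes can track soil moisture so weakly that regression leaves them behind, and users have to find outlying path combinations across year pairs and downweight them. The probable explanation, in part, is that the provider has already altered the values in ways that are hard to reverse.

That requires an adjustment between the measurement and your regression. You are starting from individual scenes, so no mosaic balancing has intervened, and each scene can be matched to the moisture on its own date. This is the setting in which a moisture correction remains a reasonable choice. Fit it at your stable sites, inspect the fit as you normally would, and run the comparison as planned.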